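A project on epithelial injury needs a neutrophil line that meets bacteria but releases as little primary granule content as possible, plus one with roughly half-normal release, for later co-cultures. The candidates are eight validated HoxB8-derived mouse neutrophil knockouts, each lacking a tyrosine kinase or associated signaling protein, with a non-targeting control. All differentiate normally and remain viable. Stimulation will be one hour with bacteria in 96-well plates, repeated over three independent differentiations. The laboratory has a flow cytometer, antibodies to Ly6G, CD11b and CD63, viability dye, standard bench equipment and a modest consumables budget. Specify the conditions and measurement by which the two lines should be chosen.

The available antibodies suggest ranking the lines by surface CD63 on live Ly6G-positive cells. That signal registers a granule membrane protein present at the plasma membrane at the moment of staining. The epithelium, however, will encounter soluble granule contents. For one to stand for the other, each line must pack similar cargo per granule, retrieve surface CD63 at a similar rate, and let a similar share of cargo escape when granules fuse.

Normal differentiation and viability exclude gross defects but establish none of these things. Tyrosine kinase pathways regulate endocytosis and phagocytosis, and primary granules fuse with phagosomes as well as with the surface. A knockout that closes phagosomes slowly could spill considerable enzyme yet internalize the CD63, while one with slow membrane retrieval could stain brightly despite modest release. Three differentiations would only reproduce such a bias, and CD11b cannot resolve it because it reports other compartments. Half-normal staining therefore need not mean half-normal release.

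The cargo itself can be measured cheaply. Myeloperoxidase is one option, although bacterial catalase can compete for the assay's peroxide. Elastase is directly relevant to epithelial injury and needs only a chromogenic peptide substrate and an absorbance reading.

All nine lines should be plated at equal viable numbers, about 200,000 per well in triplicate, in medium free of phenol red and of serum, which inhibits elastase. They should receive one hour at 37°C with the bacterial strain, dose and opsonization intended for the co-cultures, with free serum washed away. Cleared supernatants are then assayed within the linear range, alongside unstimulated cells, bacteria alone and detergent lysates. The lysates distinguish low stores from low secretion, but ranking should use absolute activity released per cell, since that determines epithelial exposure.

Choose by supernatant elastase activity, corrected for the bacteria-only blank and expressed relative to the non-targeting control within each differentiation. Take the line that is consistently lowest across the three differentiations and the line that stays closest to 50%.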